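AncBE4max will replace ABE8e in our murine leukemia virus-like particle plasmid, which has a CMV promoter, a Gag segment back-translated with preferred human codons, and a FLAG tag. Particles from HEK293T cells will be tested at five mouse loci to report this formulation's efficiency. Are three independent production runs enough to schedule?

A new cargo is inheriting an old fusion partner. Since the two are made as one protein, the partner's coding sequence can curb supply, and replicates would merely repeat the shortfall. With native viral Gag, AncBE4max preparations hold about half the editor that recoding allows, which would justify booking a second construct.

That problem requires the viral codons, however, and your segment already has human ones. These suit the producers, where translation happens, so the mouse recipients change nothing.

Three runs of the single construct are a reasonable plan. Make them on separate days, test each across your doses at all five loci, and report the mean and spread with the preparation as the replicate.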